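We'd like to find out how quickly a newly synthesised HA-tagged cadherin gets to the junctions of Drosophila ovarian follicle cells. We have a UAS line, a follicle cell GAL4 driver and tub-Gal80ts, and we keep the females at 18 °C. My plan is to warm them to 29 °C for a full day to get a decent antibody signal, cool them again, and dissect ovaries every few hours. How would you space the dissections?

The usual day-long induction ensures a signal, but protein may reach the junctions before your first dissection. With Gal80ts, a much shorter pulse can give isolated, stainable cells whose new protein is still in the endoplasmic reticulum (ER). The timings are established only for Notch in wing discs with hh-GAL4, so test for that window in your ovaries.

Compare sisters left at 18 °C, warmed for two hours, or warmed overnight. Stain for HA and Calnexin and image through the whole follicle cell layer, using Calnexin to identify any puncta near the nucleus.

If unwarmed ovaries stain, deal with the leak first. If none stain, check the genotype and antibody. Try extending the pulse if only the overnight group is positive, or trimming it if labelled cells merge.

Once you have blank controls and scattered cells with ER signal, return pulsed females to 18 °C. Try dissections at 0, 1, 2 and 4 hours first, then adjust the spacing around the time that HA appears at junctions.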